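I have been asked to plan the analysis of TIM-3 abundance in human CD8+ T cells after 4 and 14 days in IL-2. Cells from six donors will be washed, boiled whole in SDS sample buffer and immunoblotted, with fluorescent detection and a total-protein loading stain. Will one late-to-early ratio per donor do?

An antibody comparison across culture ages makes me ask whether all the target is reachable, since sheltered molecules go undetected. A greasy inhibitor can likewise seem weak against a transporter in certain lipids, possibly because it penetrates them badly. With intact late effectors, the membrane hides so much TIM-3 that staining can decline while the total increases.

That error requires a surviving membrane, though, and boiling in SDS leaves none. Internal and surface protein will run in the same lane, equally exposed.

So the ordinary analysis stands. I will keep bands within the linear range, normalise to the loading stain, and report each donor's ratio as the change in total TIM-3.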